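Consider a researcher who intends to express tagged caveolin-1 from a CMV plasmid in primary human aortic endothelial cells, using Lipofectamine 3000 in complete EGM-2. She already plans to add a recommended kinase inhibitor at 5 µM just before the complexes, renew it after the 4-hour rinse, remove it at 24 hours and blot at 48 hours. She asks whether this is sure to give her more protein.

Provided that the inhibitor is MRT67307, she can expect it to. Her cells, medium, reagent and promoter are those in which the effect is established. Lipofection alone produces scarcely any overexpression in this system, and her schedule raises the amount of transgene protein about four- to fivefold.

The decisive feature is the renewal after the rinse. Cells exposed only in advance, or only for the 4 hours of transfection, make no more protein than untreated cells. Removing the drug at 24 hours costs nothing, as expression continues and a longer exposure does not increase it.

What the method delivers is more total protein. It does not guarantee that most cells will carry tagged caveolin-1, which would matter for an assay requiring a uniformly expressing monolayer. A blot of pooled lysate has no such requirement, so her readout suits the method well.

She should proceed as planned, beginning with 2.5 µg of DNA per million cells and putting her empty-vector controls through the same drug schedule.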